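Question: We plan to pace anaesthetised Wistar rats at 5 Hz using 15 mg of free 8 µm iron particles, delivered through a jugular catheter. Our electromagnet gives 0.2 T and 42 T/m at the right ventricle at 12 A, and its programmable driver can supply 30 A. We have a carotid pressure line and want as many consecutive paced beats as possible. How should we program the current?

Best answer: Magnet strength is most people's concern, but your field and gradient are sufficient for collection, with current to spare for pulses.

The difficulty is that one force has two jobs, keeping something in place and setting it in motion. Favour the first too much and you lose the second, because an object already clamped to its target cannot accelerate into it. Wanting a long run, you may be tempted to guard the iron against blood flow with a background current or long pulses. Either keeps the iron and leaves you with hardly any paced beats, probably because excitation depends on sudden deformation of the wall.

Program two stages. First run a steady 12 A during injection and for 30–60 seconds afterward. Then change to square pulses of 24 A for 40 ms, with 160 ms at zero, so that the particles are free for most of each cycle. These are working settings and may not be the best possible. Measure the current to confirm that it really falls to zero; edges of about 20 ms are adequate. Use a low-coercivity core so that the field falls with it. Count synchronized pressure beats, expect about 4–20 seconds of them, and leave the baseline at zero despite the washout.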